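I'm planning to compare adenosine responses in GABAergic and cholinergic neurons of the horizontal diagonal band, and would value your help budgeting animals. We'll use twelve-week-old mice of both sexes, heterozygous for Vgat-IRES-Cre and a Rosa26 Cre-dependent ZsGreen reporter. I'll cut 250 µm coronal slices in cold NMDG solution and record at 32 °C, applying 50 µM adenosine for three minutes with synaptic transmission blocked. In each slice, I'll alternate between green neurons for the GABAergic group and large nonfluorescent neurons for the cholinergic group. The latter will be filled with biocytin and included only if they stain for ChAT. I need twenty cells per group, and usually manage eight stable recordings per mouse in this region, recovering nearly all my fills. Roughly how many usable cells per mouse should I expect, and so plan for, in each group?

Eight stable recordings split evenly give four attempts per group, which would mean five mice if every cell qualified. Your yield already comes from this region and you recover nearly all your fills, so neither slice health nor lost cells should change that much. The budget depends on how often a large nonfluorescent neuron will prove cholinergic.

That requires cholinergic neurons to have escaped the reporter. However, basal forebrain cholinergic neurons, including those in the diagonal band, widely express the machinery for releasing GABA, including VGAT. A Rosa26 reporter also keeps a permanent record: once Cre has removed the stop cassette, even through weak or transient expression, the cell stays bright green. Heterozygosity offers little protection, because one copy of each allele is enough. By twelve weeks, I would expect most of the cholinergic neurons, possibly nearly all, to be fluorescent. Reports on this differ between labs, with some finding little overlap.

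Choosing dark cells would therefore steer you away from the neurons you want. Your ChAT stain would correctly reject them, but only after you had spent half your recordings on them, and the rare positives might be unrepresentative. Meanwhile, some cholinergic cells would enter your unstained green group and blur any difference in adenosine responses. As written, expect three or four noncholinergic GABAergic cells per mouse and close to zero cholinergic cells. I am confident about the overlap, though less sure how complete it is in your cross.

Before booking the cohort, stain sections from one mouse for ChAT to confirm the overlap and see what fraction of large green somata are positive. Then plan to record green cells for both groups, favouring large ones for your cholinergic attempts, and fill and stain every cell so that ChAT decides its group. Large GABAergic neurons also live here, so size will only improve your odds. If a quarter to a half of those four attempts succeed, you will get one or two cholinergic cells per mouse. Provisionally budget twenty mice, and let that first stain revise the number.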